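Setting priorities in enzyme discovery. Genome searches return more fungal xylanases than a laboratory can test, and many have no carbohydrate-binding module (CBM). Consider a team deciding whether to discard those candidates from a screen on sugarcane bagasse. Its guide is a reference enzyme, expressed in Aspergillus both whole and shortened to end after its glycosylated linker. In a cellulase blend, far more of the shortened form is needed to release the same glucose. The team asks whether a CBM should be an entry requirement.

The decision rests on whether the shortened protein fairly represents an enzyme without a CBM. It may not, because an exposed glycosylated linker can itself impair biomass hydrolysis, even in a stable protein that is fully active on isolated xylan. A modest CBM advantage can then look several times larger, and good candidates get discarded.

The remedy is to express the catalytic domain alone in the same host. Its boundary belongs a few residues beyond the last helix, short of the Ser/Thr-rich region, since a tight cut can lower stability. All three forms are then compared well below their melting temperatures, in a constant blend, over molar doses spanning at least two orders of magnitude.

Let F, L and C be the doses of the full, linker-bearing and core forms giving equal glucose at a fixed time. C/F measures the net benefit of module and linker, while L/C measures the residual linker's effect. The original comparison multiplied these together. Only C/F should inform the screening rule.

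Linker penalties are not found consistently, so the team should estimate both ratios, with uncertainties, at several yields under its screening conditions.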